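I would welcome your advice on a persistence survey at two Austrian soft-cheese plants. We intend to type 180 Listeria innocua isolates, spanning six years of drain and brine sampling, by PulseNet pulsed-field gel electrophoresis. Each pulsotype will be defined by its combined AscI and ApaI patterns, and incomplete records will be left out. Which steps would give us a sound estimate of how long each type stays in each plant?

The step that matters most is how you treat incomplete records. Some Austrian dairy L. innocua, namely ST1597 and most ST603, type with AscI but not ApaI, and they include abundant types that recur for years. Where they dominate, your rule can cost roughly three quarters of the collection and make years of persistence look much shorter.

Before dropping anything, tabulate ApaI failures by AscI type and by run. Make fresh, well-washed plugs from a few failing isolates and digest them with each enzyme, beside a control that ApaI is known to cut. I expect the failure to be a trait of the strains, but clean ApaI patterns from those plugs would change my mind, and you should then use both enzymes with fresh plugs. If the control fails, correct the procedure and repeat.

If only the suspects fail ApaI again, first try typing the whole collection by AscI. Add "ApaI non-typeable" to their records without counting it as a match, since different sequence types share it. Recurrence within a plant over at least six months is one workable criterion. Compare the lists with and without these isolates, and report persistence with them included.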